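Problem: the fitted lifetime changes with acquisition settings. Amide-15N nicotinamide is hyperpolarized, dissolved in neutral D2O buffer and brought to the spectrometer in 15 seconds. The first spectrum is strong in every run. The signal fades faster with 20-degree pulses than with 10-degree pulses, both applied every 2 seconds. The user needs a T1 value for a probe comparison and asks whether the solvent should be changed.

Keep the solvent and apply the standard pulse correction.

Solvent becomes the problem when nicotinamide is labelled on the ring nitrogen, whose polarization collapses during neutral passage through low field. That label gains lifetime far above its pKa and travels well in plain water at pH 12–13, with no protective additive or magnet. For that label, D2O is no cure at neutrality and lowers T1 and polarization in base.

Here the label is on the amide, which benefits from deuteration and survives neutral transfer in D2O. The faster fading arises because larger pulses consume more magnetization.

1. Calibrate the flip angle α.
2. Fit each decay to an exponential to obtain T1obs.
3. Calculate 1/T1 = 1/T1obs + ln(cos α)/TR, with TR equal to 2 seconds. This removes about 0.0077 per second at 10 degrees and 0.031 per second at 20 degrees.
4. Confirm that the corrected values agree, and recheck the calibration if they do not.

Findings on transfer survival are not uniform across laboratories, so confirm yours with a repeat dissolution.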